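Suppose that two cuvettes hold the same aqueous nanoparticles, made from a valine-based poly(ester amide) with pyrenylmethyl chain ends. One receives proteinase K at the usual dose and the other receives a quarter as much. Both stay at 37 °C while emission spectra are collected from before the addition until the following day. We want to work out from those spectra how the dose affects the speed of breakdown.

With excitation at 339 nm, R = I(387)/I(376) reflects the label's surroundings and decreases with polarity. Intact particles give about 0.61, already water-like, so release offers little room for a fall. Hydrolysis instead creates surroundings that give about 0.67–0.69. The signal is therefore the rise, ΔR = R(t) − R(0).

Later, R can partly reverse, possibly because fragments aggregate. One R then corresponds to two stages and cannot measure extent. Faster digestion does reach the turning point sooner, so compare doses by the time of maximum ΔR. Particles still remain then, so this time does not mark completion.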